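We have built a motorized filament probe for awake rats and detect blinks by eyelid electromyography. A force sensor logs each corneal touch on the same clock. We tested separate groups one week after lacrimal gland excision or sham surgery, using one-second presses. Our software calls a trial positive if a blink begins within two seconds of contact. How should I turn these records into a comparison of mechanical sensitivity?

Split each trial where the force trace shows the tip leaving. Your window includes withdrawal, and these eyes may blink less under pressure but often on release, falsely suggesting hypersensitivity.

Score sensitivity as the percentage of valid trials with a blink beginning during contact. Separately calculate the percentage with only a release blink, starting with a provisional half-second window after removal. Report both and their sum. Evidence for the reversal is limited, so check whether sensitivity and the sum rank your groups differently. If they do, base your sensitivity conclusion on contact blinks.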